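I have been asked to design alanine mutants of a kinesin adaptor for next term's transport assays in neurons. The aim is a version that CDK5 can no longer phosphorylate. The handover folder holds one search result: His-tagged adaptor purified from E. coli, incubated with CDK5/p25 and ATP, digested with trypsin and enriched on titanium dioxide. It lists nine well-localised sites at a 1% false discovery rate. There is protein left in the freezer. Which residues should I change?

The natural move is to mutate the best-scoring sites. But scores cannot tell me who added a phosphate. Bacterially made protein can yield phosphosites without added kinase, possibly half the list, so I could spend a term on irrelevant mutants. Labs differ in whether they see this, so I must check our batch.

Before ordering primers, I need three reactions with CDK5 and three with only adaptor and ATP. All get a β-casein spike, then identical digestion, enrichment, measurement and searching, with controls injected first. One control will not do, because background comes and goes between runs.

I will count detections per site, extract peak areas in all six runs even where nothing was identified, and normalise to the spike. Sites reproducibly present with CDK5 and absent from controls go on the cloning list. Shared sites join them only if their rise clearly exceeds replicate scatter.

Then I will compare radiolabel incorporation into wild type and mutants, alongside substrate-only and kinase-only reactions. Remaining incorporation could reveal a missed target. Whether neurons use these sites needs separate evidence.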